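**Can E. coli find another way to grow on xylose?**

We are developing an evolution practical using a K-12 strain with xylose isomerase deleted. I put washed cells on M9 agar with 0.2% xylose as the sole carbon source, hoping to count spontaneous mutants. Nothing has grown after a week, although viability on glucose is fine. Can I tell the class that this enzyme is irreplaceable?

Calling it irreplaceable would turn a result about 0.2% xylose into a claim about the whole genome. That concentration suits the dedicated enzyme. Another enzyme with weak activity on xylose might need several times more, even after a mutation switches it on. Plating more cells would not cure that.

Try more xylose first, say 0.2, 0.5, 1 and 2%, continuing as high as the wild type grows well. Use about 10⁷ washed cells per plate, allow at least eight days at 37°C, and include an osmotically matched control. Restreak both prompt and delayed colonies, since impurities in concentrated sugar can support some growth.

Sequence the real ones, checking coverage for amplifications. Rebuild their mutations one by one and jointly, and compare their growth rates with the wild type across the series. Then knock out the suspected route and see whether selection stops working.

I can't promise colonies. The support for this approach comes from ammonium assimilation in *Bacillus*, and it won't overcome toxicity, another bottleneck or missing chemistry. If everything stays blank, tell the class which concentrations you tested.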